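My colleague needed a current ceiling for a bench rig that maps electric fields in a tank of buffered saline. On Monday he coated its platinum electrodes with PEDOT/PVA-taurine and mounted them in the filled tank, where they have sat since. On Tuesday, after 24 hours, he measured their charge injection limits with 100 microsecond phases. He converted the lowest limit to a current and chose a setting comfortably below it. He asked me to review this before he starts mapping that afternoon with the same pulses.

His approach is sound. A freshly measured injection limit becomes doubtful when this coating is subsequently dried and sterilised with ethylene oxide, as it would be for implantation. That processing tends to lower the limit, even if charge storage capacity seems steady. These electrodes have stayed in saline and undergone neither treatment, so he measured them in the state in which he will use them.

I therefore checked only the ordinary calculation. With charge-balanced biphasic pulses, he should have removed the immediate access voltage from the voltage at the close of the cathodic phase and found the current at which the result reached −0.6 V against Ag/AgCl. That current times phase width, divided by geometric area, is the limit. Converting back, the ceiling is the limit times the area, divided by 100 microseconds.

The medium and pulse width match those of the mapping run, and working below the weakest electrode's limit is sensible. He needs no second baseline and can start as planned.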